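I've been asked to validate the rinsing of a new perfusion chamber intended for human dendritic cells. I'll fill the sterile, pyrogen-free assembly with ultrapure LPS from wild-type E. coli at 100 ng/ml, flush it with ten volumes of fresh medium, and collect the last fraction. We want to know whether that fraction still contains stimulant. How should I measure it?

A human TLR4 reporter is the routine choice, but it would be speaking for cells with a much wider repertoire. Assays overlook positives that can't meet their special demands, just as a phage can multiply in a bacterium without spreading enough to form a visible plaque. That is why protein from lipid IVA E. coli still needs polymyxin B resin and CD14-rich monocytic reporters: its contaminants, probably lipoproteins, bypass TLR4.

For that to happen here, I'd need a stimulant that uses another receptor. The only one going in is ultrapure, fully acylated LPS, the textbook TLR4 agonist. The reporter asks for exactly what this molecule does.

I'll use the ordinary TLR4/MD2/CD14 line, with a medium blank and a standard curve of the same LPS, and report the fraction's concentration or the detection limit.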